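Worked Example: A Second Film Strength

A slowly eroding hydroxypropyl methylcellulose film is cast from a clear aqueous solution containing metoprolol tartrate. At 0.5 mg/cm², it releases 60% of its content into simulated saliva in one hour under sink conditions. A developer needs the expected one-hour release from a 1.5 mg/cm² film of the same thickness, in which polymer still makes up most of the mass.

Metoprolol tartrate is very soluble in water and will remain dissolved in the hydrated film at either strength. Extra loading can reduce released mass when amorphous nanoparticles of a poorly soluble drug supersaturate a persistent gel, but that cause is absent here. Use ordinary diffusion scaling for a dissolved drug, in which the fraction released stays roughly constant. Multiply the new payload by that fraction: 1.5 × 0.60 = 0.90 mg/cm² in one hour. Keep the present matrix and confirm the estimate with a routine release profile.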